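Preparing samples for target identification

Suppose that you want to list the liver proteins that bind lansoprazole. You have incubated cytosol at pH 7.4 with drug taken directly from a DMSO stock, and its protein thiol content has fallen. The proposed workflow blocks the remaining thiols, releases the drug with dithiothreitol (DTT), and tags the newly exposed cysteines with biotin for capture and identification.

This workflow finds only the drug sites that DTT can free. It suits the disulfides formed by acid-activated drug. Without acid, drugs of this family can form adducts that survive reduction, probably through a carbon-sulfur bond at benzimidazole carbon 2. A heavily modified protein could therefore be missing from your list.

Test the release step first. Count protein thiols in drug-treated and solvent-treated samples before and after 15 minutes with 5 mM DTT. Centrifuge, desalt and remeasure protein before using Ellman's reagent in SDS. If the deficit persists, repeat the reduction in denaturant to expose buried disulfides. Where an affected enzyme can be assayed, look for a rise in activity, because DTT can halt a decline simply by quenching free drug.

If thiols remain missing, identify targets directly by tandem mass spectrometry, searching for the calculated shifts of both benzimidazole-only and two-ring adducts. The linkage is tentative and its prevalence across proteins is unknown, so confirm each candidate individually.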